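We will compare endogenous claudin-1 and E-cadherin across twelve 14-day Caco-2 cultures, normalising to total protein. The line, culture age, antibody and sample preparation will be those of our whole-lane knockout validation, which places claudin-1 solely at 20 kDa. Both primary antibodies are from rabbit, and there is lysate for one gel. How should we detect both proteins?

**Comments**

Two rabbit antibodies raise fears of confused signals, but these targets lie about 100 kDa apart and can be probed separately. Cutting the membrane does impose a fixed boundary, and boundaries miss cases that turn up outside them, as when port calls go uncounted because a boat's last reported position is offshore.

That loss requires the boundary to rest on an unrepresentative example. Claudin-23, for instance, runs near 32 kDa in transfected cells but near 130 kDa in T84, probably as an oligomer, so a strip chosen from the transfected control misses it. Your position comes from the endogenous protein, identified by knockout under these very conditions. Cutting is appropriate.

1. Run a gradient gel, transfer, and record total protein.
2. Cut at the 50 kDa marker.
3. Probe the lower piece for claudin-1 and the upper for E-cadherin.
4. Quantify the 20 kDa claudin band from unsaturated images.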